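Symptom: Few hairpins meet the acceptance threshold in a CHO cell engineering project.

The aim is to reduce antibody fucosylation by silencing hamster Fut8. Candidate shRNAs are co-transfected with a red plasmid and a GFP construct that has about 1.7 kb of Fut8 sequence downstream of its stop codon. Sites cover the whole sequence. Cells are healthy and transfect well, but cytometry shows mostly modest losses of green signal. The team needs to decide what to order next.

**Usual first response.** Most people order new hairpins or add more hairpin DNA. Neither addresses the possibility that the reporter is underselling the present set.

**Likely cause.** With kilobases of target behind GFP, a useful hairpin can leave enough fluorescence to miss the cutoff. Sites farther down the insert tend to fare worse, so lowering the cutoff would still leave a skewed shortlist. Red normalisation cannot remove this effect.

**Fix.** Keep the hairpins and shorten the inserts.

1. Mark every site on the Fut8 sequence and select native windows of about 400–650 bp that cover them. Sequence without sites can be left out.
2. Position the windows so that sites will sit near GFP with a few dozen natural bases on both sides. Try to have adjoining windows share a target.
3. Make one reporter per window in the original backbone, with the insert in the sense direction right after the GFP stop codon.
4. Deliver each hairpin with the reporter it recognises and the untargeted red plasmid. Include empty-vector and non-targeting samples for every window, as baselines may differ.
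5. Run the cytometer at 48 hours. For green (G) and red (R), multiply the percentage of positive cells by their geometric mean fluorescence.
6. Report 100 × [1 − (G/G₀)/(R/R₀)], using that window's empty-vector values as G₀ and R₀.
7. Shortlist hairpins above about 75% whose R/R₀ stays near one.

**Verification.** Chart knockdown by distance from the junction and check whether shared targets agree between windows. If a downward trend or a mismatch appears, move the affected sites closer to GFP and repeat. Do not distinguish hairpins by margins smaller than that mismatch.

**Caution.** This advice rests on sparse evidence from HEK293 cells, and the window size is only a working range. Check the shortlist by RT-qPCR of native Fut8 in your CHO line. A poor score at the far end of a reporter does not show that the same region is a poor target in the real transcript.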